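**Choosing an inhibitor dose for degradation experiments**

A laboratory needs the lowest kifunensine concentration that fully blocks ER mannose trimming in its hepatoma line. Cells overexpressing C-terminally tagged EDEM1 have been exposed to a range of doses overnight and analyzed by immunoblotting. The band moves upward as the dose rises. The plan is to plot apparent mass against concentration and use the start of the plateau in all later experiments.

This curve measures trimming only to the extent that the movement comes from glycans. Following long, high-dose exposure, EDEM1 can remain slower than its control even after deglycosylation. One unproven explanation is a further delay in its already slow signal cleavage. The uncleaved sequence would contribute some 2–4 kDa, overlapping the 0.8–3.2 kDa expected from mannose. A plateau of convincing height could therefore reflect two processes and point to the wrong dose.

Correct the curve before choosing. Split each denatured lysate and digest one half to completion with PNGase F. Run each dose on the same gel as the vehicle control, keeping digested samples together. Measure the treated-minus-control difference before and after digestion, then plot the first difference minus the second. Choose the dose from the plateau of this approximate glycan contribution. If it is too small to resolve, analyze the glycans directly.

Where digestion abolishes the difference, the original point stands. Where a difference survives, report that mannose alone cannot account for it. The effect is sparsely documented and may not occur at low doses, so measure it at each concentration.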